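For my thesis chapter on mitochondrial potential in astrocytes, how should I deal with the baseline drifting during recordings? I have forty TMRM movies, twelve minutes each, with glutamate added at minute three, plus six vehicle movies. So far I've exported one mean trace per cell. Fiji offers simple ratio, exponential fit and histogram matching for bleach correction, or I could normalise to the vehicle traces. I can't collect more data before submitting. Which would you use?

I'd use the vehicle traces and skip all three Fiji corrections. Simple ratio and histogram matching force brightness to stay constant, erasing real changes, while an exponential fitted to the whole movie absorbs the glutamate response.

Subtract background, then divide each trace by its mean over the minute before addition. Average cells within each movie, and divide by the mean vehicle time course, provided loading and illumination matched. For statistics, compare one measure, such as mean F/F0 over minutes ten to twelve, between glutamate and vehicle before that division. This preserves the uncertainty in your six controls. Use movies as replicates and account for culture preparation.

First, though, watch the vehicle movies and a spread of treated ones. Drift can reflect focus, dye equilibration or light-induced depolarisation, and whole-cell means can hide TMRM moving from mitochondria to cytosol or possibly the endoplasmic reticulum. In a few cells from each group, compare your trace with the mean inside a mitochondrial mask rethresholded every frame, checking that it keeps dim mitochondria. If the normalised curves agree and the dye stays mitochondrial, keep your traces. Otherwise, extract a mitochondrial-to-nuclear intensity ratio from all the movies. Check your loading concentration too, since in quench mode (typically above 50 to 100 nM) depolarisation initially raises the signal.

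If baseline slopes differ between groups, include slope as a covariate and emphasise the early response. If vehicle mitochondria fragment or flicker, restrict analysis to the period before that begins. Show uncorrected traces alongside corrected ones, and report relative TMRM fluorescence rather than millivolts.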